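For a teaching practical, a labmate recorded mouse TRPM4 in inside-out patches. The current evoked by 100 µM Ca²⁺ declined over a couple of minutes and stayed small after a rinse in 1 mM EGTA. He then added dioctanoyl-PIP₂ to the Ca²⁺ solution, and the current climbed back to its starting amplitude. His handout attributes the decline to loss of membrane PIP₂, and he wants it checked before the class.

Keep the PIP₂ addition as the central demonstration, because it restored the whole current while Ca²⁺ was still present. Failure to recover in EGTA can mean that an inactivated state retains Ca²⁺ even at about 1 nM. That appears to happen in human TRPM2, which recovers partly in 10 mM CDTA without Mg²⁺ or ADP ribose. Here, however, full rescue required no Ca²⁺ removal, so a stronger chelator is unnecessary. The handout's explanation is sound. He should retain the EGTA rinse and have students normalize both the declined and restored currents to the initial peak.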